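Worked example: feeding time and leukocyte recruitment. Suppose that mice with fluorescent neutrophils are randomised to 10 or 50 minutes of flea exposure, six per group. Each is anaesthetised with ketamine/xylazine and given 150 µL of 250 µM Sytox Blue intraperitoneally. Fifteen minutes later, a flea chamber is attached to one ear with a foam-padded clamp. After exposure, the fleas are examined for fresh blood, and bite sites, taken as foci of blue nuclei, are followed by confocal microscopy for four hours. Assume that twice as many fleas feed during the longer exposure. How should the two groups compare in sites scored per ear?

I start with what makes a nucleus blue: Sytox must reach it through a damaged membrane. Flea mouthparts can cause that damage, but so can crushing or scraping, and the clamp stays on five times longer in one group. What would I see if no flea bit at all? I would expect scattered dead cells, some signal around hair follicles and perhaps staining along the clamp's contact area. To erase the difference, that background would have to produce compact, bite-like clusters in numbers rivalling the bites. With foam padding and otherwise intact skin, I think that unlikely, and an empty chamber applied for each duration would measure it.

I also wonder whether one fed flea means one focus. A flea may probe several places or probe without taking blood, and neighbouring bites may merge. That loosens the correspondence, but it changes the ratio substantially only if probing per fed flea differs greatly between groups or the bites are crowded. I would expect a modest effect.

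Could late dye arrival hide bites in the short exposure? It has already had 25 minutes to distribute by the end of that exposure, and damaged cells remain stainable afterwards, so I doubt many would be missed.

I therefore expect roughly twice as many scored sites per ear after 50 minutes as after 10, following the number of fleas that fed rather than the fivefold difference in time. Background foci or early probing could pull the ratio somewhat below two.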